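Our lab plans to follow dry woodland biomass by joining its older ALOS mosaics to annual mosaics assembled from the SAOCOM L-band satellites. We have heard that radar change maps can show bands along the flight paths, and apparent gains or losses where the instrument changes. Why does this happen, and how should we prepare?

Both effects are known in southern African ALOS and ALOS-2 mosaics, so check for them here. Soil and vegetation moisture likely contribute to bands. In practice, moisture leaves sensor discrepancies partly unexplained; provider processing, instrument differences or poor moisture estimates might be responsible.

1. Calibrate the instruments against each other on stable ground, since offsets imitate growth or loss.
2. Combine several years per period, downweighting locally aberrant ones to limit banding.
3. Because that weighting is usable but not demonstrably superior, also try equal weights and moisture correction. Adopt whichever leaves path boundaries and independent stable sites quietest.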